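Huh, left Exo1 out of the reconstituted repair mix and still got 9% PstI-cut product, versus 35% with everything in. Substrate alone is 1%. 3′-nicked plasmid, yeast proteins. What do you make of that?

My best bet is real Exo1-independent repair, but substrate alone may underestimate your background, so 8% against 34% is an upper estimate. I'd consider four explanations, in this order:

1. Mlh1-Pms1, if it's in your mix, incises the nicked strand 5′ of the mismatch, and Pol δ replaces that stretch by strand displacement. This needs no Exo1, and Rad27 helps if present. The signal should depend on both mismatch recognition and the endonuclease.

2. PstI is cutting unrepaired DNA. At a +T insertion, it nicks the insertion-free strand, so an Mlh1-Pms1 nick in the other strand within about five nucleotides gives the same fragments as repair. Suspect this first with +T and manganese. C-C is much less susceptible, and magnesium alone may give less.

3. Pol δ proofreading removes the mismatch by working back from the 3′ nick, then resynthesizes the strand. This is most plausible with a very close nick or low dNTPs, and shouldn't need Mlh1-Pms1. Keeping dNTPs around 100 µM each or moving the nick farther away should suppress it.

4. One of your preps carries a nuclease that stands in for Exo1. Incubate each protein alone with nicked or end-labeled DNA in reaction buffer, look for degradation on a denaturing gel, and repurify or replace any offender.

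The quickest way to separate these is to repeat the complete and minus-Exo1 reactions in duplicate, alongside minus-Exo1 tubes that also lack Mlh1-Pms1, your Msh complex or Pol δ. Endonuclease-dead Mlh1-Pms1 is even better than omission, if you have it. Match the salt with storage buffer, and include a lane without PstI to make sure the bands really are digestion products.

The no-polymerase tube is your background, because the other two omissions remove the PstI artifact along with repair. Subtract it to estimate repair, and report both raw values. If it's high, check that it falls with endonuclease-dead Mlh1-Pms1.

If all three double omissions fall to about 1%, you have repair that requires recognition, incision and synthesis, although a contaminant could still be assisting, so screen the preps before publishing. If the signal survives without the Msh complex or Mlh1-Pms1, pursue proofreading or contamination. Should that remain ambiguous, try an independent Pol δ prep. The proofreading-deficient enzyme is harder to interpret because it also displaces strands more readily.

I'd also take samples at 10, 30 and 60 minutes, since a complete reaction that has already plateaued makes the Exo1 dependence look smaller than it is.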